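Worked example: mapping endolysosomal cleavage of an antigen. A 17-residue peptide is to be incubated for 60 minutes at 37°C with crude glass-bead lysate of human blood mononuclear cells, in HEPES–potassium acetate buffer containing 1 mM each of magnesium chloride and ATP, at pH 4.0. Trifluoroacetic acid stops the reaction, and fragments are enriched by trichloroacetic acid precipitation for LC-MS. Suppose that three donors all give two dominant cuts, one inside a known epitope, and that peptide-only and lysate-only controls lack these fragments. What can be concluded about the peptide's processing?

LC-MS reports peptide ions that survive sample preparation, so the first question is whether these fragments could appear without enzymatic cleavage. Synthesis truncations, acid hydrolysis and fragmentation in the ion source would also appear in an identically processed peptide-only control, while endogenous peptides would appear with lysate alone. Their absence from both makes proteolysis of the added peptide the sound reading.

A crude lysate also contains proteases from outside the endolysosomes, and the added ATP might suggest a proteasome contribution. To change the interpretation, such enzymes would have to outpace the acid hydrolases. At pH 4.0, proteasomes and most cytosolic peptidases have very little activity, whereas cathepsins such as D work well. HEPES buffers poorly there, but acetate buffers well, so the pH should hold. The acidity therefore provides reasonable selectivity, although without a reducing agent cysteine cathepsins may be underrepresented.

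Recovery and ionisation could distort which cuts look dominant. Trichloroacetic acid removes bulk protein and leaves most short peptides in the supernatant, which is the fraction to analyse. Very small or hydrophobic products may be missed, and equal amounts need not give equal peaks. This limits precise ranking and claims that other sites are uncut, but it cannot create the two observed cleavages.

The peptide thus has two reproducible, preferred cleavage sites for acid-active mononuclear cell proteases, most probably endolysosomal cathepsins, and one cut can destroy the intact epitope. That makes it a credible candidate for destructive processing. It does not establish that presentation is lost in living cells, where MHC binding can protect the epitope and earlier compartments are less acidic. A time course with pepstatin A and E-64 would identify the primary cuts and enzyme classes, and a presentation assay using a cleavage-resistant variant would test the consequence.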